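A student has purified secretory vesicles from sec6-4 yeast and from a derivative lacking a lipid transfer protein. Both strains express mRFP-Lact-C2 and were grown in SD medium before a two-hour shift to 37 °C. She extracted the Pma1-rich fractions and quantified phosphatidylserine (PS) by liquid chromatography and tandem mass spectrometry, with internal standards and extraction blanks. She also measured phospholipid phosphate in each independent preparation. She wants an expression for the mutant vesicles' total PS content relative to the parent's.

Start from what produces the reading. Write the signal per phospholipid as S = kP + B, where P is the PS being detected per phospholipid, k is the response factor, and B is the signal present without PS. A ratio of two signals generally equals the ratio of their PS levels only when B is negligible.

When S is Lact-C2 fluorescence on intact vesicles, B can be large, especially after growth in SD. It must then be measured on cho1Δ vesicles from the same medium and subtracted.

This student's signal, however, comes from PS molecules identified by retention time, mass and fragmentation. The probe's fluorescence contributes nothing. After routine blank correction and calibration, S = P, and therefore:

Relative PS content = S(mutant) / S(parent).

She should divide PS by phospholipid phosphate, take the mutant-to-parent ratio within each preparation, and report the mean with its uncertainty. A ratio of 0.8 would simply mean 20% less PS. The result covers both membrane leaflets together, which is the total content she asked about.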